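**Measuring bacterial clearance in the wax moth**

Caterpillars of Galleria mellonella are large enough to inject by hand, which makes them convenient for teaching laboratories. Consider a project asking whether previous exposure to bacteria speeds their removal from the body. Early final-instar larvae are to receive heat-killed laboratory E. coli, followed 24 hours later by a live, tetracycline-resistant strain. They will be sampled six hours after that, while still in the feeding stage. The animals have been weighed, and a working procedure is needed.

The choice of stimulus depends on what happens between the injections. When a treated larva must pass through metamorphosis before testing, killed bacteria may leave no protection. Limited evidence from mosquitoes suggests that such designs need something that persists, such as live bacteria or undegradable beads. These caterpillars, however, are treated, challenged and sampled within one instar. Nothing has to outlast pupation, so the conventional killed preparation is appropriate.

1. Grow the bacteria overnight in LB at 37°C, wash them, and resuspend them in PBS. Plate dilutions to establish the concentration before heating.
2. Heat the suspension at 95°C for 10 minutes, and plate a sample to confirm that nothing grows.
3. Assign larvae of similar weight at random to killed bacteria, sterile PBS or no injection. Use at least ten per group.
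4. Inject 10 µL through a last proleg, and hold all groups at the same temperature.
5. After 24 hours, inject the live strain through the opposite proleg. Choose the dose in a pilot so that controls remain alive and retain countable bacteria. Plate every challenge suspension, because optical density gives only an estimate.
6. Six hours later, surface-sterilize each larva, homogenize it in a known volume, and spread serial dilutions on tetracycline agar. Include a few unchallenged larvae to check for resistant gut bacteria.
7. Calculate each load as colonies × dilution factor × homogenate volume ÷ plated volume.
8. Complete three independent batches, and compare log loads with treatment and batch in the model.

A lower load after killed bacteria than after PBS indicates improved clearance beyond the effect of wounding. With so short an interval, the first response is probably still active, so describe the result as induced immunity within the larval stage.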